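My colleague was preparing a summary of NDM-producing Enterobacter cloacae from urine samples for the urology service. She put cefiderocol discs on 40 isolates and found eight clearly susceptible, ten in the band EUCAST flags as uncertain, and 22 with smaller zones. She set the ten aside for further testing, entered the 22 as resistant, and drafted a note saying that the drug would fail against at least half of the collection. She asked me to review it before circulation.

The note should wait, because the 22 small zones need confirmation as much as the ten uncertain ones. In Enterobacterales with metallo-β-lactamases, falsely resistant cefiderocol zones extend below the uncertain band, and they can make up the majority of small zones. Her plan leaves the largest possible source of error untouched.

She should mark all 32 as pending and determine their minimum inhibitory concentrations by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. This controls the iron supply, on which uptake of the drug depends. A validated kit is acceptable once she has checked EUCAST's product warnings. Values of 2 mg/L or less count as susceptible, subject to the current breakpoints.

Her final rate is (8 + the number susceptible in broth)/40, with the method stated. Until then, 20% is only a provisional lower estimate.

The evidence comes mainly from Klebsiella and says nothing about treatment outcomes, so she cannot borrow a correction factor. Tabulating her broth results separately for uncertain and smaller zones will show how her discs perform with Enterobacter.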